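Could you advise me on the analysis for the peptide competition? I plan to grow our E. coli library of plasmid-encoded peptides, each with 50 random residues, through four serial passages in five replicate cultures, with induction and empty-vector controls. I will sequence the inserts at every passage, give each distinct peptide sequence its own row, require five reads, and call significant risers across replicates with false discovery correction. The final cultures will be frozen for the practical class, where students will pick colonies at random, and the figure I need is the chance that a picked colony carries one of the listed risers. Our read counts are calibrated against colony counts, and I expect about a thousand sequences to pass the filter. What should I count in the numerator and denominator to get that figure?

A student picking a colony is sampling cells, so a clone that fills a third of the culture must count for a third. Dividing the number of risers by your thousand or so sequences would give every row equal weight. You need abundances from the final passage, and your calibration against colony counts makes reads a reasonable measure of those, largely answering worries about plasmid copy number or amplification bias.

Could giving every distinct sequence its own row distort the answer? Some rows may be close relatives, such as a clone and its mutants. If you were asking what proportion of random peptides are beneficial, those would not be independent trials, and one large family could skew both the estimate and its interval. Here the student is drawing a cell from a particular tube. Listed risers that fill sixty percent of that tube give a sixty percent chance, whether they belong to one family or a hundred. There is therefore no need to group them.

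Go ahead with your planned list. In each culture, divide the final-passage reads belonging to listed risers by all final-passage reads. Keep nonrisers and sequences that failed the five-read filter in the denominator, because their cells can be picked too. Report the fraction for each frozen culture, and if you pool cultures for the class, weight those fractions by the viable cells each contributes.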